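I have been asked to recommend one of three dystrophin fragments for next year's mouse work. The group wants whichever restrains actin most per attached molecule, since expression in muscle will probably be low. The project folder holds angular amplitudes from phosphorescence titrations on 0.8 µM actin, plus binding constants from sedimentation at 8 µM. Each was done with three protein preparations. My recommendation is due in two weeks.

The actin was ten times more concentrated in the spins than in the optical samples. Any ranking I make divides by occupancy, and nobody has measured that at 0.8 µM. Apparent Kd and Bmax might carry over for two fragments and fail for the third. A twofold overestimate would halve its score and could send the wrong one into mice. All three preparations would share the bias, and accounting for depletion would not remove it. Little is known about how often this happens, so I cannot guess an adjustment.

I will sediment all three fragments at 0.8 µM over their entire titrations, in tenfold larger volumes, copying the optical samples' dye, phalloidin, buffer and temperature. Bound fragment per protomer, v, will come solely from those pellets, with free fragment taken as total minus bound. Overlaying the old predictions will show whether they held.

Then I will fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 and θsat are the bare and saturated amplitudes and n approximates the protomers affected. Low expression makes n(θ0 − θsat) the score to rank, and I will list both factors.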